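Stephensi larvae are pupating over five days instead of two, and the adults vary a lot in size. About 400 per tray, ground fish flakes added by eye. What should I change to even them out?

Lower the density and measure the food. Slow, staggered pupation with uneven adults usually means competition, with the bigger larvae pulling further ahead.

1. Count about 200 to 250 larvae into a tray of roughly 30 by 20 cm, with a litre of water. Keep one counted tray as a visual reference.
2. Feed by weight or calibrated scoop. Start at roughly 10 to 20 mg per tray daily for first instars, rising to 100 to 150 mg for fourths, split between two feeds. Sieve the powder so small larvae can eat it. Cut back if the water clouds or food remains, and increase if it vanishes quickly.
3. Start with larvae of the same age. Use one night's eggs and only larvae that hatch within a 12 to 24 hour window.
4. Hold the water at 27 to 28°C. Measure it in the trays, since it often runs cooler than the air, and rotate the shelves.

To see what matters most, run two trays each at 200 and 400 from one hatch, with the same food per larva, and count pupae daily. If both tighten up, feeding or hatch timing was the problem. If only the thinner trays do, it was crowding.

Expect most pupae within two to three days. Meanwhile, use adults from the peak two days for experiments.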